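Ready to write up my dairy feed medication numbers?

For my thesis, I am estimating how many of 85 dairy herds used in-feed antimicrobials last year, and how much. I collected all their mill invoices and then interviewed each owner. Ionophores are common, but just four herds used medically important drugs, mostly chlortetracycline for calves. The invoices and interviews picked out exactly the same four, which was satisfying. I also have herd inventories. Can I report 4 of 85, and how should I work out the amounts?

Best answer: Four is your lower limit. Veterinarians sell premixes directly, which leaves no mill invoice. You might expect interviews to catch those, but owners may forget a short outbreak treatment or not think of it as medicated feed. You could be missing about half your users.

1. Ask every practice serving these herds for prescriptions and sales records, including handwritten prescriptions and earlier ones still in force. This matters most. Also ask owners explicitly about outbreaks and anything from the vet that went into feed or milk.

2. Assign each prescription to a mill delivery, a veterinary sale or no purchase. Never call one unfilled before checking clinic sales.

3. Work backwards from deliveries too, since some may lack prescriptions. Count herds with a purchase or reported use anywhere, and list unfilled prescriptions apart.

4. Compute grams of drug as kg of feed × mg/kg ÷ 1000. Where feed quantity is missing, use animals × treatment days × daily intake. Daily defaults are 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of milk replacer powder per kg of body weight. Prorate to your study year and divide by cow-years.

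5. Make sure a stated duration isn't just the prescription's validity period, and establish whether head counts mean animals present or raised annually. Get missing numbers from the owners.

6. Compare sources with Lin's concordance coefficient and Bland–Altman plots, treating medically important drugs separately. Ionophores dominate the totals, which may barely change.

Don't simply double your four. The size of the gap is uncertain and depends on local supply, so let your clinic records settle it. Remember too that purchases don't prove administration.

If the practices decline, write: "At least four herds used these drugs in feed. Invoices and interviews agreed, but both may miss products supplied directly by veterinarians, so the true number may be higher."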